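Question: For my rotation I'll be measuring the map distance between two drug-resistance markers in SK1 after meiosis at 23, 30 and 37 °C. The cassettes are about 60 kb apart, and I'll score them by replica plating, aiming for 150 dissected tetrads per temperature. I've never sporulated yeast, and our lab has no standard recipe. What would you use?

Best answer: Your series runs from easy conditions to a nearly prohibitive one, and a single recipe must serve throughout. Popular recipes earn their reputations under easy conditions, which tell you little about where each one stops working. Choose for the hardest point.

Yours is 37 °C. Borrow the common liquid acetate protocol and you can expect a few percent sporulation there. It would look as though you had passed the biological maximum, and you would probably drop your most interesting temperature.

Yet SK1 reaches about 90% at 37 °C on solid medium. Its upper limit depends on the culture method, although the reason hasn't been worked out. Use plates for all three temperatures, so that heat is the only thing that changes.

Make them with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Grow at least three independent colonies overnight at 30 °C, each in 5 mL YPD, with no acetate pregrowth. Spin gently for two minutes, resuspend in 450 µL sterile water, and spread 150 µL on one plate per temperature.

Wait the full ten days, then scrape a quarter of each lawn into 1 mL water. That 90% includes asci with only one or two spores, so count the four-spored ones before booking your dissection time.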